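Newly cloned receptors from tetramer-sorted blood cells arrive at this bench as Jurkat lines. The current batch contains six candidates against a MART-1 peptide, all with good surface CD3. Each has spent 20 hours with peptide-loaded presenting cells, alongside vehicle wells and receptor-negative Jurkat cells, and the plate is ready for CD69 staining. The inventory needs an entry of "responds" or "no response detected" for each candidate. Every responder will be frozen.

Overnight coculture is the standard assay, and its weakness is that CD69 levels off, allowing a poor receptor to draw level with a good one. Ranking sensitivity therefore calls for a reading at about 4 hours. This inventory records only whether each receptor responds, so use the overnight plate as planned.

1. Stain for viability, CD3, CD69 and a presenting-cell marker, so that dead cells and presenting cells can be excluded.
2. Check the receptor-negative wells. They should stay at background, showing that activation requires the introduced receptor.
3. Compare each candidate's peptide wells with its own vehicle wells, because resting CD69 can vary between lines. Inspect both intensity and percentage positive.
4. Enter "responds" for a clear, reproducible increase. A receptor that needed all night to get there still qualifies.
5. Before entering a negative, confirm that the line responds to anti-CD3, since an unresponsive host cell tells you nothing about recognition.
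6. Freeze all responders, and record the dose and duration so that later users know what was tested.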